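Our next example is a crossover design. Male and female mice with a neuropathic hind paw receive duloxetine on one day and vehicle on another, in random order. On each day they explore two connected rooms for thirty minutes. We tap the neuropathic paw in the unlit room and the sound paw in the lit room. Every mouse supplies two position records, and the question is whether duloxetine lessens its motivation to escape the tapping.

Using each animal as its own control helps only if that animal avoids the tapping on its vehicle day. A protocol can produce avoidance in males and none in females while leaving their total light time much the same. A paired test on totals will miss this, and if half your animals have nothing to reduce, expect about half the effect.

So take the vehicle sessions first and separate the sexes. Plot percent time in light across six five-minute windows, and subtract window one from window six. You want animals that prefer darkness overall but leave it more and more. Count the risers and put a confidence interval around the mean change. Check treatment order too, because learning may carry over.

If a sex passes, estimate its within-mouse difference in change between duloxetine and vehicle. If it fails, display the curves and report that the experiment is inconclusive for that sex. Pooling requires two passes and similar behavior.

We have little evidence on how often females fail, so keep including them and pilot your protocol in both sexes.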